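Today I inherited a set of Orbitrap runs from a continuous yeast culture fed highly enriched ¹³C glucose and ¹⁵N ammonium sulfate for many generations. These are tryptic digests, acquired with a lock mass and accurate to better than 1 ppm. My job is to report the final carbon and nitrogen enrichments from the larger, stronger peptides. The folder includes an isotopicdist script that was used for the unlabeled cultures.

Editing only the script's abundances could make my simulation less accurate than these data. Near complete labeling, isotopicdist can shift peptide peaks by over 5 ppm, whichever instrument I compare it with, and separating the two enrichments requires 1 ppm matching. I will calculate centroids directly with emass. Since that error is sparsely documented, I will check both programs at 100% against the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Only with agreement well inside 1 ppm will I fit both enrichments together.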